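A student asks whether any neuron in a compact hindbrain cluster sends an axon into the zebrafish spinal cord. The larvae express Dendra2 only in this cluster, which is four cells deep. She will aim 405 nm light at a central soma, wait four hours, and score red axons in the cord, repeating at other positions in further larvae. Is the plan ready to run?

The plan targets one cell within a stack, and a focused beam also acts on material before and beyond its focus. Neighboring somata may well turn red. If an axon had to be assigned to one particular cell, that would mislead, and primed conversion with simultaneous blue and red light would be appropriate.

The question, however, concerns the cluster as a whole, and every convertible cell belongs to it. A red axon in the cord gives the same answer whichever member supplied it. The plan is ready, and she should convert at 405 nm, wait and score as proposed.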